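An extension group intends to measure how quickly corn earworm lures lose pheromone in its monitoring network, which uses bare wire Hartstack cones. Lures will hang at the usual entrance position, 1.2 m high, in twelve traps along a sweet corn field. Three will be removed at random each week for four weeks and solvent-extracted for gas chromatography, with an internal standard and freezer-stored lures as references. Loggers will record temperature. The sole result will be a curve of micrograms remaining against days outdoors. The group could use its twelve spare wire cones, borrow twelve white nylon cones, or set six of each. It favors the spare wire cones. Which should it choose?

Pheromone loss from a lure depends mainly on its temperature and the air moving past it, with sunlight contributing through heating and possibly degradation. The trap can influence all of these. White nylon and bare wire may shade and shelter a lure differently, so the housing is part of the exposure being measured. Since the curve is meant to describe a network of bare wire Hartstack cones, lures hung in those cones, at the usual position and height, receive the relevant exposure.

One possible objection is that metal warms in the sun and could accelerate loss. Open mesh sheds heat readily, however, and any warming that does reach the lure also occurs in the working network. It belongs in the result. Substituting nylon would produce a curve for equipment the group does not use, and applying that curve would require an assumption that the two housings behave alike.

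Six of each would be attractive if the aim included comparing traps, but the only output is one curve. With three lures removed weekly, a split would leave one or two per trap type at each date. That is too few for a useful comparison, while pooling them would mix the relevant exposure with an irrelevant one. Differences in how well the designs catch moths have no bearing either, because catch is not being measured.

The remaining sources of error are already reasonably covered. Freezer-stored lures establish the starting load, the internal standard corrects for analytical variation, and random removal keeps position along the field from being systematically tied to lure age. Twelve traps supply exactly the four sets of three that destructive sampling requires. The curve will reflect the weather of those particular weeks, but that would be true in any housing, and the loggers will document the temperatures to which it applies.

Borrowing traps would therefore add work while making the measurement less representative. The group should use its twelve spare wire cones and run the study as planned.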